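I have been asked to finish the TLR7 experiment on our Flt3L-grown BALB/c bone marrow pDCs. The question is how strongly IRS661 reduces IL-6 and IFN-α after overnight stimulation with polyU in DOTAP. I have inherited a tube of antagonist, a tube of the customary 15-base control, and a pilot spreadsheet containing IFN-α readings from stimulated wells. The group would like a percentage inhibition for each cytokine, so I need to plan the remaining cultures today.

My main concern is the denominator. That 15-base oligo can stimulate precisely these cells at 1 µM, producing IL-6 and some IFN-α on its own and adding to polyU-driven IL-6. Dividing by an inflated response would flatter IRS661. The pilot cannot reassure me, because agonist-driven IFN-α is the readout on which this control can look harmless. Ordering a cleaner batch is unlikely to help, as endotoxin-free material can be active too.

I will order scrambled IRS661 instead, keeping its 20 bases and full phosphorothioate backbone, breaking up the inhibitory motif at the 5′ end, and avoiding new CpGs or strings of guanines. Unless I can find one that has already been tested, I will screen two. The warning rests on one laboratory's work and support for any scramble is thin, so my own plates must decide.

Scramble and antagonist will both go in at 1 µM. Any increase means validating again, because higher doses of control can suppress IFN-α and hide part of the antagonist's effect.

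Each culture needs vehicle, scramble and IRS661 in plain medium, again with DOTAP only, and again with polyU in DOTAP. I will assay both cytokines throughout. The wells without polyU are the ones I must not drop to save ELISA strips.

To pass, a scramble must leave those wells at baseline and give a stimulated response matching vehicle. I want that ratio close to one over independent cultures, with an error far smaller than the inhibition I am after. If it stimulates, I will replace it. If it suppresses, I will lower both oligo doses together.

Finally, I will calculate 1 − [(IRS661 − baseline) / (vehicle − baseline)] for the stimulated wells, taking unstimulated vehicle as baseline. Then I will substitute scramble for stimulated vehicle. A mismatch would tell me that the control is still affecting the answer.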